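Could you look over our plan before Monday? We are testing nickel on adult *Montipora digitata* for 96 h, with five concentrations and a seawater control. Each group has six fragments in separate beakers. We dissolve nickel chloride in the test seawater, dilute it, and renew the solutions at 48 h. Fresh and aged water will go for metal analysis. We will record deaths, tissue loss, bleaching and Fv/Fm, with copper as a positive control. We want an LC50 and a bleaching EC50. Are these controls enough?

Yes, they are. Controls need extra scrutiny when a poorly soluble chemical is delivered in dimethylformamide (DMF). That carrier can make this coral eject its digestive filaments below the customary 100 µL/L limit while survival, tissue, colour and Fv/Fm look normal. Your nickel salt goes straight into seawater, so there is no carrier to cause hidden stress, and plain seawater is the right comparison.

Go ahead as planned.

1. Photograph each fragment under fixed lighting and read its Fv/Fm before exposure. Repeat both at 96 h, taking the gain in greyscale brightness as bleaching.
2. Renew at 48 h, or more often if the water loses over 20% of its nickel.
3. Calculate recovery as 100 × measured/nominal, and report mean measured concentrations if it falls outside 80–120%.
4. Confirm that the seawater controls stayed healthy and that copper caused bleaching.
5. Fit both concentration–response curves, and base your conclusion on the lower of the LC50 and the bleaching EC50.

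You need no additional control group or change in dosing.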